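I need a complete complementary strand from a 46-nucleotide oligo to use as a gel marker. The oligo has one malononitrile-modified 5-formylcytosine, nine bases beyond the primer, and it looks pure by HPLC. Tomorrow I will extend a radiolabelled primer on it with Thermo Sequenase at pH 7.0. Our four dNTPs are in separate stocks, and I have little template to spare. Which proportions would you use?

The customary choice would be extra dATP, since this adduct reads as T, but that would waste template on stalled copies. At your pH the enzyme also accepts G there, and the pause follows insertion of A. Tilt the competition towards G with 150 µM dGTP, just 37.5 µM dATP, and 75 µM each of dCTP and dTTP. Allow two hours at 60 °C. Experience with this mix is limited, so try one small reaction first. If stalled product remains prominent, cut dATP further while checking that new stops do not appear elsewhere.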